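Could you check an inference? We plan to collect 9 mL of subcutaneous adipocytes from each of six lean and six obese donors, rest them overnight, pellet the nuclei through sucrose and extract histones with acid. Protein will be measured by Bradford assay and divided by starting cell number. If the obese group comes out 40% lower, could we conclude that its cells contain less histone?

You would be measuring after a fractionation, but dividing by a count made before it. In any such calculation, material lost in handling looks like material that was never there.

Here the fractionation is nuclear isolation, which in adipocytes can give low yields that vary between tissue samples, for reasons unknown. Both groups would probably be underestimated, and unequal recovery could create your whole difference.

Skip that step. Homogenize the drained cells directly in 0.33 M sulfuric acid, spin at 250 × g for 10 minutes, remove the oil, and continue extracting the pellet and aqueous layer together. Evidence is limited, but expect two to three times the protein, roughly 60–70% of it histone. Since Bradford also counts the remainder, compare donors by histone immunoblot, and confirm recovery in each group by loading whole cells beside extract at equal cell equivalents.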